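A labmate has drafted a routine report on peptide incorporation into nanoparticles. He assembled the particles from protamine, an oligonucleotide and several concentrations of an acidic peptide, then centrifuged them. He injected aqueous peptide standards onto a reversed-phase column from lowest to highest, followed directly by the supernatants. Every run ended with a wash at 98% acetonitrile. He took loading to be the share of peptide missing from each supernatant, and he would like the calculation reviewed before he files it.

The subtraction is sound, but it assumes that peptide passes through the instrument equally well from every vial. Acidic peptide injected with little or no protamine can be partly retained until the next run, and his wash does not rule that out. Losses from his standards would lower the slope, so supernatants containing residual protamine would seem to hold too much peptide and loading would read low. His first supernatant may also have picked up peptide from the top standard.

I recommend a repeat in which everything injected gets the same protamine spike.

He should first remove the particles, so that the spike cannot disturb binding. A reasonable start is two centrifugations of two hours each, at 4 °C and about 21,000 g, with a supernatant transfer between them. He then needs at least four standard concentrations in water, each made twice independently. Every 190 µL of standard or supernatant receives 10 µL of 1.5 mg/mL protamine, whatever it already contains. All mixtures must remain clear. If a precipitate forms, he can try acidifying before spiking and validate again.

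Next, he should run a 15-minute C18 gradient from roughly 3.5 to 66.5% acetonitrile with 0.075% TFA, reading at 215 nm. Standards belong at both ends of the sequence, and protamine must not overlap the peptide peak. Using pre-spike concentrations for the curve cancels the dilution, leaving percent loading as 100 × (1 − supernatant concentration / applied concentration).

The added 75 µg/mL has only qualitative backing from a single peptide, and the size of any bias in his figures is unknown. Before filing, he should inject the strongest standard both spiked and plain, with a protamine-only blank after each. The blank following the spiked vial should be essentially free of peptide. He should also show constant area between the spike level and his maximum total protamine, trying a larger spike if either test fails. Recovery of a known peptide addition to one supernatant completes the check.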